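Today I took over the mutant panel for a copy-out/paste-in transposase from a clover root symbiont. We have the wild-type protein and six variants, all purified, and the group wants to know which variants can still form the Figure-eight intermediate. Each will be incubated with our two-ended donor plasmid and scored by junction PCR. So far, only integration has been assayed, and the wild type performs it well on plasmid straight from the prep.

Linearizing the donor before any protein touches it is my first job. One backbone cut will do, provided both ends keep their flanks. Otherwise, even the wild type might score negative, and I could not classify any variant. Good integration into supercoiled DNA offers no reassurance, because one transposase can want opposite topologies for integration and end joining.

That has little precedent beyond one enzyme, so I will first give the wild type equal amounts of cut and supercoiled donor. If the cut form yields junctions, the whole panel gets it.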